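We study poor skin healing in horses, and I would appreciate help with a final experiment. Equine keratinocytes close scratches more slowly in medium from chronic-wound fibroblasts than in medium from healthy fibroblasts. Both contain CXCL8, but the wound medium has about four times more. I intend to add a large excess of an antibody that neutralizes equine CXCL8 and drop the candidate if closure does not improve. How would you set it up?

A negative result at that dose could make you discard the real cause. If keratinocytes need normal CXCL8 but are hindered by extra, eliminating it leaves them slow anyway.

Aim for the healthy level. Run twofold antibody dilutions on scratches in both media, with matched isotypes. Select the lowest dose that lifts wound-medium closure close to healthy medium with isotype while leaving healthy-medium closure intact. The idea comes from limited trophoblast evidence, so check in your cells whether full blockade slows healthy-medium closure and whether graded extra CXCL8 does too.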